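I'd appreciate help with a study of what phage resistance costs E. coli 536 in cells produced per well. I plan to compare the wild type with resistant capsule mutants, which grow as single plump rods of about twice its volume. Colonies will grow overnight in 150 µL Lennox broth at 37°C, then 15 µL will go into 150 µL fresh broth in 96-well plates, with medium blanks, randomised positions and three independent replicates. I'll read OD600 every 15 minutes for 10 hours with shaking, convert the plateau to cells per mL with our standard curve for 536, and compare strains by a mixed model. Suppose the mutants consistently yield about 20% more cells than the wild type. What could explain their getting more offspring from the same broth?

The plate reader measures scattered light, which follows total cell material much more closely than cell number. Your standard curve converts that signal correctly only for cells that scatter like wild-type 536. Could the mutants differ enough to matter? A change in surface coat alone might have a modest effect, but these cells have twice the volume, so each should scatter roughly 1.5 to 2 times as much light. The curve will count each mutant as well over one cell. Blanks, randomisation and replication cannot remove this bias, because it follows the strain.

If the size difference persists at the plateau, an apparent yield of 1.2 times the wild type, divided by 1.5 to 2, corresponds to roughly 0.6 to 0.8 times as many cells. The higher OD could reflect somewhat more biomass, perhaps from resources saved on capsule, or simply different optics. You would need dry weights to tell those apart.

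To measure cells per well, count the plateau cultures directly in a counting chamber or by flow cytometry with counting beads, or plate dilutions for viable counts. Check cell size in the same samples, and make a separate standard curve for each strain at that growth stage.

The mutants are probably not producing more offspring at all. The apparent gain comes from applying a wild-type calibration to larger cells, and it most likely hides a cost of roughly 20 to 40% in cell number.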